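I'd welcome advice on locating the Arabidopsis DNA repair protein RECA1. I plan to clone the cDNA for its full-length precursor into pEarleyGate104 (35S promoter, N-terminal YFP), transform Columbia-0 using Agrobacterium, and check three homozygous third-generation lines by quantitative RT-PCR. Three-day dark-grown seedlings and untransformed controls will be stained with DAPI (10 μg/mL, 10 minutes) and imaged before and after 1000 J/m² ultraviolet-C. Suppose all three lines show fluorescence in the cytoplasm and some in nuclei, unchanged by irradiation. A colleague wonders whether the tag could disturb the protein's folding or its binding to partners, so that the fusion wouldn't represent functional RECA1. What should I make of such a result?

Let's draw the fusion from its N-terminus: YFP, then the transit peptide, then mature RECA1. RECA1 is a plastid protein, and its transit peptide normally has to sit at the free N-terminus to direct import. With about 27 kDa of YFP in front, we expect import largely to fail, leaving the fusion in the cytoplasm. Some could enter nuclei, as could any YFP cleaved from it. All three lines would share this fault, and RT-PCR would look fine.

Could the tag also disturb folding or partner binding? It could, but YFP usually folds independently, and we don't need that explanation. Even perfectly folded RECA1 would be stranded away from its DNA and partners.

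We should therefore read the cytoplasmic and nuclear signal as a targeting artefact, and its failure to change after ultraviolet-C tells us nothing about native RECA1. We should reclone the precursor without its stop codon into a C-terminal fusion vector such as pEarleyGate101. We would then expect plastid fluorescence, probably in nucleoid puncta. Since dark-grown seedlings have etioplasts with essentially no chlorophyll, we should confirm this with a plastid marker, and test function by complementing a reca1 mutant.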